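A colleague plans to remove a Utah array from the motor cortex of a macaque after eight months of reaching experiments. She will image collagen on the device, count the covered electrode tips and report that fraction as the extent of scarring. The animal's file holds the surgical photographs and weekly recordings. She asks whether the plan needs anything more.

Match any vessels in the covering to the pre-insertion cortical photograph before counting scar. Trace them on the uncleaned array by second-harmonic imaging, then overlay the traces and electrode grid. On human explants, tip collagen can include native pia, which gives the same kind of signal as fibrosis. Matching is unproven in macaques, so start there and check that several branches agree. Look up the matched electrodes' recordings too, since large spikes argue against failed penetration. Describe convincingly matched tissue as containing pia, possibly alongside scar, and leave the remainder's origin undetermined.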